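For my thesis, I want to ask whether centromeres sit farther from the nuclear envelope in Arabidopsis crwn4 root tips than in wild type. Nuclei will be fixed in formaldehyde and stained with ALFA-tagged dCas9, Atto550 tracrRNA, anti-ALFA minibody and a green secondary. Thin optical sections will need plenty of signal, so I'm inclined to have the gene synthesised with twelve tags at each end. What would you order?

I would order six at each end. Your reasoning holds from three to twelve tags in total, where green signal relative to tracrRNA rises nearly proportionally. With twelve at each end, however, centromeres look weaker and background higher. That judgement comes from looking rather than measuring, and whether the tags, the preparation or the dose is to blame remains unsettled.

Specify GGGGS linkers. They don't measurably help six N-terminal tags, but dropping them from 6+6 would be a step into the unknown. Order 3+3 too, expecting about half the relative signal from it.

On spare root nuclei, apply the two gel-verified proteins at equal molarity, and leave the guide off a control slide. Follow with an hour of 1:500 minibody and an hour of 1:100 anti-rabbit Alexa 488, both at 37°C. Lock the exposures and read green, red and background independently.

A better ratio caused mostly by dimmer red means you should re-purify or use 3+3. If green nearly doubles without shifts in red or background, collect your thesis stacks with 6+6.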